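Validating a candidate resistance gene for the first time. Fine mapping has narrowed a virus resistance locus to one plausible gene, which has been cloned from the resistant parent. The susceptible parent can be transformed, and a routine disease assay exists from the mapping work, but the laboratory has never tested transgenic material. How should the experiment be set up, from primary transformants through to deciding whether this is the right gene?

I would complement the susceptible parent with the resistant allele under its own promoter and terminator, then test several independent events in segregating T1 families. Include about 2 to 3 kb upstream and 1 kb downstream. A 35S version is a useful backup, but overexpression can cause nonspecific resistance. This assumes resistance is dominant. If it is recessive, put the susceptible allele into the resistant parent or knock it out in the susceptible one.

Raise 15 to 20 independent primary transformants, plus a few with empty vector. Confirm the insert, check expression and self them. Avoid judging resistance on these plants, since each is unreplicated and may be stressed from regeneration. Take forward five to eight fertile, normal looking, expressing events, preferably single copy by qPCR or segregating 3:1. Meanwhile, get containment approval for infecting transgenics and check that your inoculum infects at least 90% of susceptible plants.

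Sow about 24 T1 plants per event without antibiotic and genotype them, so that null siblings provide matched controls. Include 12 to 20 of each parent and the empty vector line, with a few mocks of everything. Randomise in blocks, keep the mapping isolate and conditions, and score blind on several dates. Give each symptom its own score, even if the mapping scale combined them. One gene may reduce yellowing, say, yet leave curling, which would then dominate a combined grade and hide the resistance. Measure virus in upper uninoculated leaves by ELISA or RT-qPCR when the susceptible parent is clearly diseased. Repeat with homozygous T2 lines and their nulls, naming beforehand which symptom you expect to improve and treating the event as the unit of replication.

It is convincingly the right gene if at least three independent events reproducibly show less virus and a reduction in at least one symptom, while their nulls and the empty vector stay susceptible. They need not match the donor, especially if mapping progeny homozygous for the locus fell short of it too. A few failed events are normal, whereas one resistant event alone could be an insertion or culture effect. Knocking the gene out in the resistant parent, or silencing it if that parent will not transform, completes the case. If all expressing events are susceptible, check the construct, gene model and protein accumulation, then revisit the interval for a missing or second required gene.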